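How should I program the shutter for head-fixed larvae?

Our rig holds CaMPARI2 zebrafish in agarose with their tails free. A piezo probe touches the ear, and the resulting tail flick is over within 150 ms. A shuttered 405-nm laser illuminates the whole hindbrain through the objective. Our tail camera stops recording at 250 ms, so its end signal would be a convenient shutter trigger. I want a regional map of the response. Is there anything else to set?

A map made with that trigger could make responsive regions look faint or unreliable. CaMPARI2 convertibility appears to keep rising after a brief movement ends, so hurrying to catch the calcium costs you signal. The likely causes are calcium buildup and slow indicator switching, and neither goes away with a laser or a mounted fish.

Add 500 ms to the camera signal, so that the shutter opens 750 ms after the touch, and hold it open for 250 ms. Repeat about 100 times at 45-s intervals, aiming for roughly 1.1 W/cm² measured at the sample.

For control larvae, use an identical exposure that finishes just as the probe moves. Your tail videos should show matching response rates. After atlas registration, divide each regional red/green ratio by the control median for that region and take log2.

Not every lab finds the same timing benefit. Verify it on your rig with starts at 250, 500, 750 and 1,000 ms, using about ten larvae apiece and judging strength and consistency in preselected regions.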